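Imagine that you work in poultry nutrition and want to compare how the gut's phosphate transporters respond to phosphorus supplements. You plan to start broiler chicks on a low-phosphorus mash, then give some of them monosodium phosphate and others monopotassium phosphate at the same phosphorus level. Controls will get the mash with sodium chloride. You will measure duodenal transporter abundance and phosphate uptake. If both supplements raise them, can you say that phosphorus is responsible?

Agreement between two supplements feels convincing, but look at what they share. Both are dihydrogen salts, so both add acid, and your sodium chloride birds get none of that acid. In rats, diets of this type can drive phosphate uptake upward, conceivably by way of their acidity. With every diet at pH 7.2, rat jejunal vesicles show no upward response. You cannot carry that result over to a chick's duodenum, and different labs report different outcomes anyway. You have to find out in your birds.

So slurry each feed in water, using one procedure throughout, and measure pH. If the feeds differ, add a treatment that supplies the same phosphorus from a mixture of K2HPO4 and NaH2PO4. Tune the proportions until its slurry matches the control's, since a rodent recipe need not suit your mash. Count the sodium and potassium you have introduced. Then raise small groups side by side, with common feeding and sampling times.

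If the matched feed also raises your readouts, credit phosphorus. Otherwise, report each response under the name of the salt you fed.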